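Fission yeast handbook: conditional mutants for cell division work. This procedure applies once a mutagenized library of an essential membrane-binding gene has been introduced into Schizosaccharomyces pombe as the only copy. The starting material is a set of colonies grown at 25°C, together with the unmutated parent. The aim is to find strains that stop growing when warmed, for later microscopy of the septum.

The customary screen uses one hot plate at 36°C and goes hotter if that yields nothing. It assumes that defects deepen steadily, although heat also induces responses that may compensate. Budding yeast boi1 mutants can fail at 35°C yet grow at 37°C, possibly through increased PI(4,5)P2. Whether fission yeast does anything similar is uncertain, so treat extra plates as inexpensive insurance.

1. Replicate at 25°C, 32°C, 34°C and 36°C, because a narrow interval of failure could lie below the usual test.
2. Measure each shelf's temperature, since two degrees can change the verdict.
3. Score once the parent has grown clearly. Keep every colony that grows at 25°C and fails on any warmer plate, because recovery at 36°C does not disqualify it.
4. Spot serial dilutions beside the parent at all four temperatures to exclude poor transfer, and confirm rescue by the wild-type gene.
5. Do microscopy at a temperature where that allele demonstrably fails. Repeat the profile after tagging or truncation, which can alter it.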